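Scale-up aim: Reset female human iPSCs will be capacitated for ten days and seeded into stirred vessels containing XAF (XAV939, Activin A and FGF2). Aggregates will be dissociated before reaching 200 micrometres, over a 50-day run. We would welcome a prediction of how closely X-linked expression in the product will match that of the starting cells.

Reviewer's comment: Starved aggregate cores are the standard fear, but your size limit addresses them.

Less obviously, an ingredient used to bring about a change is being trusted to preserve it. Cells can lose an acquired state with that ingredient still present, and a long run gives them time.

On plates, the Wnt inhibition in XAF doesn't preserve the newly inactive X. XIST is lost by about 50 days, yet remains in E8. The evidence is slim and unexplained, and suspension may differ, but I suspect your X-linked expression will rise and stirring will get the blame.

Make E8 the default, with a small XAF vessel from the same batch as a check. Bank the starting cells, and sample at seeding, three weeks and harvest. Score erosion as the joint loss of XIST clouds and H3K27me3 domains, since XACT can linger on a recently silenced chromosome. If the behaviour on plates carries over, the E8 vessel should retain more cells with both marks.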